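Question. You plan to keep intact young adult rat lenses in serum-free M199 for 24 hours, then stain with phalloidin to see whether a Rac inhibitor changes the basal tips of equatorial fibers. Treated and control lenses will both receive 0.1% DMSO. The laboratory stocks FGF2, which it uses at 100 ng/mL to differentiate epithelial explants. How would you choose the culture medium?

Model answer. The solvent is the obvious worry, but both groups get the same small amount, so it cannot by itself explain a difference between them.

More important is that the only dose to hand was chosen to make cells change, whereas this experiment needs them to stay as they are. A signal strong enough to drive a new state can carry a control well away from normal. If it pushes the same way as the treatment, the treatment has little left to do.

In mouse lenses, FGF2 suppresses Rac-dependent basal protrusions. Should rat lenses respond similarly, an explant dose would leave few protrusions for the inhibitor to remove, and Rac might wrongly be judged unimportant. Omitting the factor is no solution, since mouse fibers then sprout extra protrusions and lose their regular packing.

Intact mouse lenses need only about 1 ng/mL FGF2 to stay near normal for a day, and even 5–25 ng/mL suppresses protrusions further and crowds the tips. These figures are not established for rats, so I would first culture rat lenses in vehicle with 0, 0.5, 1 and 5 ng/mL. I would align their images with those of freshly fixed lenses at the equatorial fulcrum, and check the youngest fibers and their more posterior neighbours separately. The dose that best reproduces the fresh pattern in both zones would go into every group.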